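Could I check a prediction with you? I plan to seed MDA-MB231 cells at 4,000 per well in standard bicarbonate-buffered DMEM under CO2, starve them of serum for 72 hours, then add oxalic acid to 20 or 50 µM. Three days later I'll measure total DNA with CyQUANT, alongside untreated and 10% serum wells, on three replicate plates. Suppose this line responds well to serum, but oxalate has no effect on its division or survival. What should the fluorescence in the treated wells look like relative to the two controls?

Let's start with what the dye sees. CyQUANT fluorescence tracks the DNA left in each well, so we need to ask whether the treatment could change cell number by some route other than oxalate itself.

We are adding an acid, so pH is one candidate. At 50 µM, oxalic acid releases at most 0.1 mM protons into roughly 44 mM bicarbonate. With CO2 held constant, that shifts pH by about 0.001 units, whereas we would need something like tenths of a unit to affect growth. Oxalate also binds calcium, but even complete precipitation would remove only about 3% of DMEM's 1.8 mM, which leaves plenty for attachment and division.

Now we can sketch the bars. The untreated wells have spent six days without serum, and they may finish above or below the seeding number, since this line can keep cycling slowly while losing some cells. The treated wells share that history.

So we should expect both 20 and 50 µM oxalate to match the untreated fluorescence within well-to-well scatter, with no dose trend. Normalised to untreated, both will sit near 1, while the 10% serum wells will be clearly brighter on all three plates.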